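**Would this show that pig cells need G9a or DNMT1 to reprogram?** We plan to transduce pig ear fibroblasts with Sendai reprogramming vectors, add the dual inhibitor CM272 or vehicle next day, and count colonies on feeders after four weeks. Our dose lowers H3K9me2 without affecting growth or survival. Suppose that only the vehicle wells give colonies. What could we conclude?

**Best answer:** Most reviewers would ask about toxicity, but your dose leaves growth and survival intact.

The difficulty is that the treatment could act on the delivery vehicle as well as on the process being studied. When a drug raises antiviral defences, a vector that must continually copy itself may dwindle, and cells that lose their instructions look just like cells unable to obey them.

In human fibroblasts, CM272 roughly triples lentiviral colony yields and helps with episomal plasmids, yet can abolish colonies when added after Sendai. The cause is probably its induction of interferon response genes. In pig cells this is only a suspicion, but it means that you might call the enzymes essential when inhibiting them actually helps.

You could conclude only that this combination fails, and more replicates wouldn't say why. Measure OAS1, MX1 and MX2 after treatment. Keep the Sendai work to about three wells per arm, and follow vector RNA and viability through the first week. Falling vector RNA in healthy treated cells would suggest restriction. To ask your real question, compare drug with vehicle using inducible lentivirus, treating for the 48 hours before doxycycline. For making lines with Sendai, drop the drug.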